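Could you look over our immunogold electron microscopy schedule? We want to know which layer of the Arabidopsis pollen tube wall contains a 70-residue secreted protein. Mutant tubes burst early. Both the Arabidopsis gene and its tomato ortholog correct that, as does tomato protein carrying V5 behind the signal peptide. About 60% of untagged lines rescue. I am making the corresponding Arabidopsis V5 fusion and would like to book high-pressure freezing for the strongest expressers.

Make the booking depend on rescue. V5 could abolish the Arabidopsis protein's activity while sparing tomato's, because shared function does not require identical packing around the terminus. Gold particles would not reveal the problem, since an inactive fusion can still enter the wall.

1. Add a shorter epitope and a second insertion site to this round of cloning, avoiding residues known to matter. Keep the tomato V5 plants growing.
2. Raise at least four lines per design. That is ln(0.05)/ln(1 − 0.6) rounded up, giving at least a 95% chance of a rescuer if tagging costs no activity.
3. Measure bursting alongside wild type, mutant and untagged complement. Drop designs when several lines secrete full-length protein yet still burst.
4. Freeze material that rescues. If only the tomato fusion qualifies, section that and identify it as a surrogate.
5. Test wall association of the untagged Arabidopsis protein by fractionation and immunoblotting, including wall and cytoplasmic leakage markers. This checks the compartment, although the precise layer would still rest on the fusion.

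No established sequence identity cutoff lets you skip this pilot.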